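Fine wiggles in a fitted free energy curve look like molecular detail, but they can be artefacts. If the fit may allow only for measured sampling noise, it has no room for the model's own imperfections. It makes the curve more flexible and chases them instead.

Geneticists face something similar when comparing pooled screens grown for different numbers of generations. Dividing log changes in abundance by generations presumes proportionality. Where that fails, possibly because counts hit a floor, the discrepancy emerges as genes that seem to matter in only one condition. In both cases, an untested assumption passes its error to the answer.

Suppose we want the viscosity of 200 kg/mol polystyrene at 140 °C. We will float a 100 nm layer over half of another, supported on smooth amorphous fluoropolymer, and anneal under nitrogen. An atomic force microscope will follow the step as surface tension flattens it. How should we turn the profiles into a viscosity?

Any flow model must say what the liquid does at the wall, and the customary choice, that it stays still, is imposed just as the noise and the proportionality were. If the melt slides, the fit can explain the extra flow only by lowering the viscosity.

This melt does slide. Gentle levelling gives far less slip than dewetting, where a film retracts from its support, yet above roughly 100 kg/mol the slip length on this coating plateaus near 300–350 nm. Its scale is monomer size times monomers between entanglements, and tens of nanometres suits only short chains. Levelling accelerates by about 1 + 3b/h₀, where b is slip length and h₀ is mean thickness, here 150 nm. The viscosity would come out seven or eight times too low.

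Unlike the noise level, slip can't simply be freed, because it mimics low viscosity. Anneal an identical film on bare silicon alongside, and fit that without slip to obtain the viscosity. Then hold that value fixed and fit only b on the fluoropolymer.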